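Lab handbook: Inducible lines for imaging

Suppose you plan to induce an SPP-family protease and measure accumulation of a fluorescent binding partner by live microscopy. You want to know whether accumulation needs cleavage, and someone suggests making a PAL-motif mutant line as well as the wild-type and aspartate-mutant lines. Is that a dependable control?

Make the PAL line, and validate it.

1. Retain both aspartates. Mutating either in SPPL2c also weakens Frey binding and makes Frey accumulation falsely appear cleavage-dependent.
2. Confirm inactivity on a known substrate. A PAL mutation separates cleavage from accumulation for overexpressed SPPL2c and Frey, but other pairs could differ.
3. Match protease levels across replicate inductions, so that dose cannot explain differences.
4. If both mutants lose accumulation, check binding, since that may be lost too.
5. If either inactive line accumulates the partner, report that cleavage is unnecessary.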